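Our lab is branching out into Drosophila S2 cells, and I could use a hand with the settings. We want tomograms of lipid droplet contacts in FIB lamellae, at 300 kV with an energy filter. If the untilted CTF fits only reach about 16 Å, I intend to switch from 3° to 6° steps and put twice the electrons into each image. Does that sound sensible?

I would keep 3°. In untilted images of Dictyostelium lamellae, thinner areas fit further, while more dose, across about 1–9 e⁻/Å², raises confidence without appreciably extending the fit. Start by assuming your fly cells behave alike. Steps as coarse as 5° also worsen alignment at fixed total dose.

Reconstruct your first series using patch tracking, measure local thickness in IMOD, and plot fitted resolution against it at comparable dose and defocus. Expect thin regions to win, and when they do, target contacts there at about 3.2 e⁻/Å² per image.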